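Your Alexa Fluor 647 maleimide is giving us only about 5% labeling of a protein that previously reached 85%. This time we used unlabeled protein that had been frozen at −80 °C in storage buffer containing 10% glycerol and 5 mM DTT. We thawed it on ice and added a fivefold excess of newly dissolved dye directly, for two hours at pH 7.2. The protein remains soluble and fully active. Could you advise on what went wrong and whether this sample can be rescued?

The DTT is almost certainly the cause, and the sample can very likely be rescued. Its thiols react with maleimide just as cysteine does. At 5 mM, DTT supplies 10 mM thiol, whereas a fivefold excess over 50 µM protein, for example, is only 250 µM dye. Most of your cysteines should therefore still be free, and the glycerol is harmless.

To relabel the sample:

1. If it has been standing for days, add 5 mM fresh DTT for 30 minutes to reverse any oxidation.
2. Remove the DTT and spent dye by exchanging into degassed, thiol-free buffer, such as 50 mM HEPES, 150 mM NaCl, pH 7.2, with 1 mM EDTA if tolerated. Use two successive spin desalting columns or size exclusion, since even 1% carryover leaves 100 µM thiol.
3. Measure the protein concentration, aiming for 20 to 100 µM. Immediately add a five- to tenfold excess of dye, freshly dissolved in anhydrous DMSO, keeping the solvent below 5%.
4. Incubate in the dark for two hours at room temperature or overnight at 4 °C.
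5. Quench with 5 mM DTT, remove free dye and measure labeling. Subtract 3% of the absorbance at 650 nm from that at 280 nm when calculating protein concentration.

Try a small portion first if material allows. The existing 5% label is no obstacle when you are using the same dye.

If labeling stays low, run Ellman's assay on freshly desalted protein, with a buffer-only sample taken through the same columns. Thiol in that control indicates DTT carryover, so desalt again. Little thiol in the protein suggests oxidation, so repeat the reduction or use a fresh preparation. Normal protein thiol with a clean control points to hydrolyzed dye, so try a new vial.

For future batches, keep the DTT for storage and desalt just before labeling. TCEP at about 0.1 mM is an alternative, though it also consumes some maleimide.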